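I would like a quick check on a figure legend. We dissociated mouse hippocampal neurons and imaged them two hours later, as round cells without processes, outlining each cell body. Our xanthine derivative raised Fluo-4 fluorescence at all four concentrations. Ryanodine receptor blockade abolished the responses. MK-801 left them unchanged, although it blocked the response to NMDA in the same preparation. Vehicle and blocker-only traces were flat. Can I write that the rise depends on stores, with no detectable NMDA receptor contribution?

A hasty conclusion from cell bodies can wrongly exclude NMDA receptor influx when neurons have dendrites, where calcium may enter outside the measured regions. Your cells have no processes, however, so each outline already covers the entire neuron, and the usual reading holds. Your NMDA control also shows that you could detect receptor activity and that MK-801 worked.

Plot background-subtracted (F − F₀)/F₀, with F₀ as baseline, for each concentration and blocker. Then write: "In freshly dissociated neurons, the calcium rise depended on ryanodine-sensitive stores, with no detectable NMDA receptor contribution."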